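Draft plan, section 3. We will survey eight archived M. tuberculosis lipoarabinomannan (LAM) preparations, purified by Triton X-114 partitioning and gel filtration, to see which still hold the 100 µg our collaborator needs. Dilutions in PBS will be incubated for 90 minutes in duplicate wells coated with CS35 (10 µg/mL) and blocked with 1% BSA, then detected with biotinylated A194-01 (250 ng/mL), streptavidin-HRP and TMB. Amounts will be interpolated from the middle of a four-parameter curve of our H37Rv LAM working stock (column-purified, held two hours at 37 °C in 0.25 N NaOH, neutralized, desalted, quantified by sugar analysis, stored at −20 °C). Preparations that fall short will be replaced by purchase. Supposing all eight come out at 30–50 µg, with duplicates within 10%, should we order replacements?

Duplicates within 10% would show that the assay is precise, but an error shared by every well would leave them just as tight. Loss in storage is possible, although LAM is fairly stable, and eight separate preparations landing in one narrow range makes me look at what they have in common. Residual Triton seems a weak explanation after gel filtration and dilution. A hook effect is also unlikely if you wash between steps and your dilutions agree.

That leaves the standard. Sugar analysis should give its amount correctly, but two hours in 0.25 N NaOH at 37 °C strips ester-linked groups, including the anchor's fatty acids and any succinates on the arabinan. You would be reading native LAM against deacylated LAM.

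Could that be harmless, given that both antibodies recognize arabinan termini? The sugar backbone does survive. However, native LAM forms micelles, while deacylated LAM is essentially monomeric, and a sandwich signal depends on how epitopes are clustered and exposed. Aggregation or ester groups could hide epitopes and make your samples read low, while multivalent binding could make them read high. I can't establish the direction or size from these facts, and a response difference of just two to a little over threefold would account for your whole shortfall. Interpolating from the middle of the curve would not correct it.

So I would not order replacements on this result. I am confident the standard is chemically mismatched, though the preparations could still prove short. Measure a small aliquot of each by the sugar analysis you used for the working stock, which does not depend on antibody recognition, and replace only those that hold less than 100 µg of LAM by that measure.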